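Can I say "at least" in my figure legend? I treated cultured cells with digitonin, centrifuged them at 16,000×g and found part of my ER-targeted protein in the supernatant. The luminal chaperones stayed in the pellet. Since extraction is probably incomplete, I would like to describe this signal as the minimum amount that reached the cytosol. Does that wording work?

No, it is an upper bound on the free protein extracted. Transport vesicles stay suspended at that speed, and resident chaperones can miss them because they seldom leave the ER. Enclosed cargo could explain a little of your signal or all of it.

Recentrifuge the supernatant at 100,000×g for 30 minutes at 4°C and confirm that ERGIC-53, a vesicle marker, is gone. Add trypsin to both supernatants: free protein is digested without detergent, whereas enclosed protein needs Triton X-100. Then report the cleared supernatant divided by itself plus both pellets, using matched cell equivalents.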